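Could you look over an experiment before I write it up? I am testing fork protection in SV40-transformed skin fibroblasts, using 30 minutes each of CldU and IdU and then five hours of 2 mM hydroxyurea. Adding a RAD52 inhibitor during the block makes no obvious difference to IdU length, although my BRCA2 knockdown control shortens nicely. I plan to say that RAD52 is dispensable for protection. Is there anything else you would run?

Please add an S1 nuclease digestion first. BRCA2-deficient forks lose both nascent strands, which ordinary spreads detect. RAD52 inhibition appears to leave one behind, and that strand keeps the tract looking complete until S1 removes it.

1. Check your timing by neutral comet. Five hours may allow breaks, so try four.
2. Set up vehicle and inhibitor with and without 50 µM mirin, alongside unstalled cells. Plate two dishes of each.
3. Permeabilise on the dish for 5–10 minutes with 0.5% Triton X-100 in sucrose-containing buffer, then wash into zinc-containing S1 buffer at pH 4.6.
4. Add 20 U/mL S1 to one dish and mock-treat its twin for 30 minutes at 37°C. Wash, collect and spread normally.
5. Score IdU in two-colour fibres against equally digested vehicle samples.

S1-dependent shortening that mirin rescues would point to MRE11 degradation. To distinguish gaps, stain a 20-minute IdU pulse without denaturation and look for a mirin-sensitive increase. The supporting evidence is still modest, so measure the effect across independent repeats before settling your claim.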